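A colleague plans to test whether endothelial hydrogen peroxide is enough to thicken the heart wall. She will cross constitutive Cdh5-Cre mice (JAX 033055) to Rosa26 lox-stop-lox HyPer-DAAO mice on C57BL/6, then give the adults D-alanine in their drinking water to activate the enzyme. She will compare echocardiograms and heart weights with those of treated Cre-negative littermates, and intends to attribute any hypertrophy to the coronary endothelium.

The design cannot support that attribution. This cross expresses the enzyme in nearly all nodose and lumbar dorsal root ganglion (DRG) neurons as well as endothelium. Cardiac myocytes show no detectable expression, but nodose neurons supply the heart. Her littermate controls lack the enzyme in both vessels and neurons, so they cannot separate the two.

She should cross the same allele to Tie2-Cre (JAX 008863), which gives arterial expression with none detectable in DRG neurons. She should confirm vascular enzyme activity in both crosses and treat them identically. Whether Tie2-Cre spares the nodose is unsettled, so she must also stain that ganglion in untreated adults for the transgene, NeuN and CD31, alongside Cre-negative carriers of the allele.

Activating this enzyme causes hypertrophy with Cdh5-Cre and not with Tie2-Cre, so she should expect the crosses to differ. If the nodose is spared, that difference implicates neurons without excluding a contribution from vessels. I would approve the work once the Tie2-Cre cohort and nodose staining are added.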